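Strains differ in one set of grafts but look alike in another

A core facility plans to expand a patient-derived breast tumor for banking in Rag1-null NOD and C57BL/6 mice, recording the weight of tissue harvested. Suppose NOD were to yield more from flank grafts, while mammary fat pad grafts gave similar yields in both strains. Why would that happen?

A host effect can be visible at one site and undetectable at another. This strain pattern is established for MDA-MB-231 at 2.5 million cells over four weeks, so it needs checking in patient-derived material. The reverse also occurs with that line: host integrin α11 loss detectably reduces growth only in the fat pad.

The reason for the strain pattern is unknown. The fat pad might supply support that restrictive hosts otherwise lack, or differences in sex or surgery might be responsible.

Pilot both strains at both sites in separate, age-matched females. Use one tumor preparation, matched implantation and analgesia, and your intended inoculum and duration. Check graft placement, weigh the excised tissue, and test the strain-by-site interaction.

Weight ratios that differ by site show that the host gap depends on location, without explaining why. If the gap is similar at both sites and tightly estimated, either will serve under those conditions. If ratios differ, intervals are wide or neither site shows a gap, keep both and record each null against its site.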